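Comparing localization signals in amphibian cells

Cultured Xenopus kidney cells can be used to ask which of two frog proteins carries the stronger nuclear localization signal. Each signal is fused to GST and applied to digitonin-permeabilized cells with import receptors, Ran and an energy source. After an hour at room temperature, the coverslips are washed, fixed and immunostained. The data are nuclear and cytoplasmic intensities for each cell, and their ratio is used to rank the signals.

Cytoplasmic intensity includes cargo stuck to cell remnants, so detergent-free buffer can make a sticky protein seem poorly imported. Add 0.01% Triton X-100 during transport. This trace can clear background slightly better than 1% BSA while nuclei still accumulate cargo. Do not assume that 0.1% BSA can replace it.

Evidence is limited, so compare backgrounds in frog cells and verify the envelope after incubation. Without further permeabilization, an antibody to an intranuclear protein should stain nuclei exposed to 0.25% Triton but not 0.01%. Check a cargo-sized dextran too. If nuclei leak, use less Triton or 1% BSA.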